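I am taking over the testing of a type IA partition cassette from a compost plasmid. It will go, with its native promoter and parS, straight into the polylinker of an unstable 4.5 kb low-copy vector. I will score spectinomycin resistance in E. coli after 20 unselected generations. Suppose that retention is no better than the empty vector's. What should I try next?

Before blaming expression, I should consider how crowded this construct is. Every essential gene lies near the loading site of a protein that fans out over DNA, and genes overrun in that way can fall silent. An active insert can thus cost as much as it gives.

ParB might be supporting partition while suppressing replication or resistance. I would misread that as inactivity, and a stronger promoter might make it worse.

So my next build will enclose the cassette between single symmetric, high-affinity lac operators, with the vector's genes outside and lacIq on the backbone. I need both changes, because operators without surplus LacI are insufficient. The bound repressor probably pens ParB in, though the evidence is indirect. I will omit inducers and test cassette and empty vectors with and without lacIq. Stabilization that requires lacIq would suggest that spreading had hidden a working cassette.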